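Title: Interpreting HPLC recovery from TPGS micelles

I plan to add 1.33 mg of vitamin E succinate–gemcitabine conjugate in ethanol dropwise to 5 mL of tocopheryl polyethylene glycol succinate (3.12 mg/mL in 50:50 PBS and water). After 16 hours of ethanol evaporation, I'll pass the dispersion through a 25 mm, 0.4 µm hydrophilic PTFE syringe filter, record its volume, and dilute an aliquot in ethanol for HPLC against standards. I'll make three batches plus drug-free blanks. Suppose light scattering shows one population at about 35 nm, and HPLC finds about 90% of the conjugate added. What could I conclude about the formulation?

I start by asking why filtration works as a measure of micelle loading. The method suits poorly soluble drugs whose unincorporated fraction forms precipitates large enough to be caught. It assumes that little drug passes through either dissolved or as separate small particles. Free gemcitabine would fail the first condition, but attaching vitamin E succinate should make its water solubility very low. To account for this recovery, the conjugate would have to dissolve at about 0.24 mg/mL, which seems implausible, even with a little residual ethanol.

The second condition gives me more pause, because a polar head on a greasy tail could form its own nanoparticles and pass a 0.4 µm filter. Light scattering might not resolve these from empty micelles of nearby size. However, I calculate roughly six TPGS molecules per conjugate molecule, with TPGS around fifteen times its critical micelle concentration. The two share the same tocopheryl succinate anchor and have 16 hours to mix as the ethanol leaves. A large separate population of pure conjugate is therefore unlikely. Plain TPGS micelles are roughly 10–15 nm, so a single population at 35 nm would fit enlarged or elongated mixed assemblies, and the blanks provide that comparison.

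I would conclude that the formulation carries about 90% of the added conjugate, roughly 1.2 mg, in a filterable nanoscale dispersion, most likely as mixed micelles with TPGS. That corresponds to about 7% conjugate by weight of conjugate plus TPGS, assuming full TPGS recovery. It is reasonable to report 90% as the incorporation efficiency determined by filtration, with the recorded volume accounting for evaporation. The missing 10% could be precipitate, adsorption or liquid retained in the filter, so it need not all be unincorporated drug. Storage stability and retention after dilution in serum would need their own measurements.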